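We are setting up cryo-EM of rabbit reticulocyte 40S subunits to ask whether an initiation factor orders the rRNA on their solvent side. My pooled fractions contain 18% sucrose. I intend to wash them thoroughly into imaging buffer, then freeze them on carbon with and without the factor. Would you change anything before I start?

Skip the washes. Free subunits deprived of sucrose can aggregate and lose peripheral order, so your factor might merely appear to organize rRNA by preventing damage. Add five volumes of buffer containing 10.8% sucrose to reach 12%, concentrate to about 2 µM, and dilute tenfold before plunging. Keep both samples at 1.2%, allowing for the added factor. If outer rRNA is missing, try more sucrose before interpreting it, even with carbon and an excellent core. These levels are tentative and borrowed from human 60S, so check clumping and contrast on either side.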